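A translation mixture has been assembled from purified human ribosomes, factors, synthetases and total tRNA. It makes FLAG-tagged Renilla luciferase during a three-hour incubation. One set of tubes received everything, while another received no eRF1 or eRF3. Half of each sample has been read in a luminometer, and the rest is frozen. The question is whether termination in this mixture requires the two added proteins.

Most people would compare luminescence, expecting stalled ribosomes to trap the enzyme. But a waiting ribosome keeps sampling aminoacyl-tRNAs. Over hours, a mismatched one apparently decodes the stop, yielding longer luciferase that may still glow. Activity can therefore stay nearly intact, so measure length.

Each codon to the next in-frame stop or transcript end adds about 0.11 kDa. Blot both conditions for FLAG, with and without RNase A. Longer, RNase-resistant bands upon omission indicate dependence, whereas RNase-sensitive shifts indicate attached tRNA. Laboratories report mixed results, so check this in your mixture.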